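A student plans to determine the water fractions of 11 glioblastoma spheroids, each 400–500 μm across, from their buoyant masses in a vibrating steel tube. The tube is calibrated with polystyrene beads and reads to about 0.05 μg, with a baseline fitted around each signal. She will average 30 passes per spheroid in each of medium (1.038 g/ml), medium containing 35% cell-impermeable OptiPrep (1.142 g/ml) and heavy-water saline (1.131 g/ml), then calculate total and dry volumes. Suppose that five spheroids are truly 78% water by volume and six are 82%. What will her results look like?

The main concern is that dry volume comes from a small difference between two weighings, so noise might blur the groups or split identical spheroids. Spheroids of 400–500 μm occupy about 34–65 nL. The OptiPrep step, a density change of 0.104 g/ml, shifts buoyant mass by roughly 3.5–6.8 μg. The heavy-water step, 0.093 g/ml acting on a dry fraction near 20%, shifts it by roughly 0.6–1.2 μg. A four-point difference in water fraction changes that second shift by about 0.12–0.24 μg.

Averaging 30 passes reduces 0.05 μg of noise to about 0.009 μg per fluid, or 0.013 μg for a difference. This corresponds to roughly 0.4 percentage points for the smallest spheroids and 0.2 for the largest, with total volume contributing little extra error. Noise would have to be several times greater to mix the groups. Slow drift does not accumulate across the three weighings, because each signal is measured against its own local baseline.

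Calibration error is a second possibility, but a wrong mass scale cancels in the ratio of dry to total volume. Errors in fluid density, or in the assumed density of the exchanged water, could shift the absolute fractions, but would move all the spheroids similarly.

Her results should show two distinct clusters, five spheroids near 78% and six near 82%, each with scatter of roughly half a point or less and possibly a shared offset. The gap is about ten times the random error or more, so she should be able to assign individual spheroids to the correct group.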